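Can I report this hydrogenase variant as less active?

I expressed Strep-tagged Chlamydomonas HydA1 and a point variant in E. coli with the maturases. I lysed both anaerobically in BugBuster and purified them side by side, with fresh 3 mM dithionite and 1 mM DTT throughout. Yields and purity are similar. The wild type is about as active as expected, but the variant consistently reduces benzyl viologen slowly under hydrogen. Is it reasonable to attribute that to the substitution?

A hasty verdict would blame the BugBuster and throw away a sound comparison. Lysis deserves suspicion when a multisubunit [FeFe]-hydrogenase purifies after detergent treatment but barely works. In that case, you would repeat the extraction by sonication under argon, with DTT and, for a flavin-containing complex, FMN.

Your enzyme, however, is HydA1. It has one subunit, carries no flavin and stays highly active after BugBuster lysis, as your wild type confirms. Keep your protocol, including the fresh dithionite, and do the usual analysis.

Take initial slopes at 578 nm in hydrogen-saturated buffer, subtract the slopes in nitrogen-saturated buffer, and divide by the milligrams of enzyme added. Express the variant's result as a fraction of the wild type's, with the spread across independent preparations. Measure hydrogen evolution from reduced methyl viologen too, since a substitution can affect the two directions differently.

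You can then report that the substitution lowers specific activity in the benzyl viologen assay. Distinguishing slower catalysis from poorer cofactor incorporation would take a measurement of active-site content.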